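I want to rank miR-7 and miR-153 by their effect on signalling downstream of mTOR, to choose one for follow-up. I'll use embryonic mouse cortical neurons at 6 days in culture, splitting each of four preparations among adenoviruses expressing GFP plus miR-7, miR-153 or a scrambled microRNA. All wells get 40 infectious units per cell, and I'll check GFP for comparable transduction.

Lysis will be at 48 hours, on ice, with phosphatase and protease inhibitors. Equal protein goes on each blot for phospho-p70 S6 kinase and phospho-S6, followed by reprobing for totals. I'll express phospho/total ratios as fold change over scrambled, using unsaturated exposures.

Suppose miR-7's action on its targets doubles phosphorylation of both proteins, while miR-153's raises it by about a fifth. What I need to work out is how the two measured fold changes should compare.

Each fold change we calculate compares a microRNA with scrambled in the same preparation, at the same viral dose and time, so we need to look for anything that survives that comparison.

First, adenoviral transduction can itself stimulate mTOR signalling. All three groups share that exposure, and GFP checks that it is comparable. To hide the ranking, the vector would have to push phosphorylation close to its ceiling, or affect the groups very unequally. Some baseline shift is plausible, but nothing here suggests one large enough to erase a gap between 2 and 1.2.

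Next, we reprobe for totals at the same band positions, so leftover phospho signal could inflate our denominators and compress the ratios. Ordinary stripping should keep that small, and compression would still preserve the order. Cold lysis with inhibitors and unsaturated exposures protect the rest of the measurement.

We should therefore see about 2-fold for miR-7 and about 1.2-fold for miR-153, on both p70 S6 kinase and S6. The miR-7 value should be roughly 1.7 times the miR-153 value, although the smaller rise may be hard to distinguish from scrambled with four preparations. On this criterion, we choose miR-7 for follow-up.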